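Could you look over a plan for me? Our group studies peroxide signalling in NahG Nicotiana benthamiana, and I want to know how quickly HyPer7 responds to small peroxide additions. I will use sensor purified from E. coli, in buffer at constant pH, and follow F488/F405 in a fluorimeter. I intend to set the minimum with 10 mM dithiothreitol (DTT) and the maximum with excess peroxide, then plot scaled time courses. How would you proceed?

A hasty verdict would throw out your DTT minimum at the mention of NahG, and cost you a perfectly good scale. DTT does raise the HyPer7 ratio in the cytosol and plasmodesmata of NahG leaves, and at plasmodesmata carrying targeted ascorbate peroxidase. In those tissues it gives a falsely high minimum, and genotypes should be compared by raw or mock-normalised ratios.

Your cuvette, however, holds purified sensor in buffer. It contains no leaf redox system and no products of those transgenes, and DTT simply reduces the sensor's disulfide. Use the standard procedure.

Reduce the protein with 10 mM DTT and record the ratio once it is steady, which gives Rmin. Remove the DTT on a desalting column so that it does not compete with oxidation, and use the protein promptly. Treat one aliquot with excess peroxide to obtain Rmax. Add your test doses to fresh aliquots, keeping the buffer, temperature and instrument settings constant. Then plot 100 × (R − Rmin)/(Rmax − Rmin) against time for each dose.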